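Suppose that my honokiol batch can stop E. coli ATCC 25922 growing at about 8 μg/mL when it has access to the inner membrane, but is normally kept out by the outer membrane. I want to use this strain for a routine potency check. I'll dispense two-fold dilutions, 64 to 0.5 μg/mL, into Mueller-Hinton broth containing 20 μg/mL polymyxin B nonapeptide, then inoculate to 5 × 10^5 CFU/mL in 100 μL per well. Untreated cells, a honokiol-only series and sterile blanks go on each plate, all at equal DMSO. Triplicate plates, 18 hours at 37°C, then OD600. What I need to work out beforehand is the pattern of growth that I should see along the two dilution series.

The key detail is that this is the nonapeptide, which lacks the fatty acyl tail of polymyxin B. It still binds lipopolysaccharide and opens the outer membrane to hydrophobic compounds, but has very little antibacterial activity against E. coli. At 20 μg/mL it should let honokiol in without stopping growth itself. I have no peptide-only well, but growth at the lowest honokiol concentrations will show that the peptide is tolerated.

With nonapeptide, I expect no growth at 64, 32, 16 and 8 μg/mL, with OD600 near the blank. Wells at 4, 2, 1 and 0.5 μg/mL should grow, perhaps less densely at 4. That gives an MIC of about 8 μg/mL, with one dilution either way being normal variation.

With honokiol alone, the outer membrane remains intact, so all eight concentrations should grow and the MIC will read above 64 μg/mL. Untreated cells should be turbid and sterile blanks clear. A potent batch will therefore show a shift of more than about eightfold between the series.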